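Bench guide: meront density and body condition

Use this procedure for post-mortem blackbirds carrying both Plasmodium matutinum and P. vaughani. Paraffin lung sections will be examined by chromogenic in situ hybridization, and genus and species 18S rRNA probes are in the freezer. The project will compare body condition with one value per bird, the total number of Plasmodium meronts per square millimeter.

1. **Choose the genus probe alone.** Summed species counts can fall below genus counts in co-infected blackbirds, which matters when dividing the burden between species. This project needs only the total, so there is nothing to reconcile.
2. **Hybridize with positive and negative controls.** These reveal failed staining and background.
3. **Count meronts in several systematically chosen regions of known area.** Picking only crowded fields would inflate the density.
4. **Divide the count by the area examined.** This makes sections of different sizes comparable. Enter that density as the bird's burden.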